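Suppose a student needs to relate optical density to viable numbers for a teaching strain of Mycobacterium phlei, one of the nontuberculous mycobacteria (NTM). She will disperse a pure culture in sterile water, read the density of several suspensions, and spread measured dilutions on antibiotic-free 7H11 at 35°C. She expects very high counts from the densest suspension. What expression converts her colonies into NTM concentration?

Let C be the concentration of NTM colony-forming units. Plating a volume V after a D-fold dilution gives, on average, CV/D NTM colonies. If the plate carries N colonies altogether and a fraction f are NTM, then Nf = CV/D. Hence C = NfD/V.

The familiar plate-count formula takes f to be one. Environmental water does not guarantee that. In one chloraminated distribution system, with cetylpyridinium chloride decontamination and antibiotic-free agar, the fraction confirmed by MALDI-TOF mass spectrometry is below 0.1 in first draws from the highest-count taps, although low-count buildings yield mostly NTM. For such material, one stains and identifies random colonies and estimates f separately for each sample.

Here f is fixed by the preparation. The water contributes no organisms, and the only one added is a known NTM. Thus f = 1 however dense the suspension is, and the expression reduces to C = ND/V.

She should count all colonies on plates where they are well separated, apply that formula, and plot the concentrations against optical density.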